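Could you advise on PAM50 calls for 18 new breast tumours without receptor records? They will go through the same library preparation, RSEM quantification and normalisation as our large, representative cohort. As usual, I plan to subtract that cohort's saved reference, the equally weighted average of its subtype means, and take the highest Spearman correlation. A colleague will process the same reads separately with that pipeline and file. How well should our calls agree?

Having just 18 tumours and no receptor records would alarm many people, but you aren't building a reference from them.

What I'd look for is a hidden random choice, which can make each person's analysis seem firm although the two disagree. When analysts draw their own subsets for PAM50 medians, tumours poised between centroids fall different ways, and about 5% of calls differ.

You two will be subtracting identical saved values, from a kind of reference that already depends very little on its starting subset. Reusing it on new samples is sound when quantification and normalisation match the source cohort's, as yours do.

Expect your calls to match your colleague's. Subtract the saved reference from the log2 values and classify all 18 as planned.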